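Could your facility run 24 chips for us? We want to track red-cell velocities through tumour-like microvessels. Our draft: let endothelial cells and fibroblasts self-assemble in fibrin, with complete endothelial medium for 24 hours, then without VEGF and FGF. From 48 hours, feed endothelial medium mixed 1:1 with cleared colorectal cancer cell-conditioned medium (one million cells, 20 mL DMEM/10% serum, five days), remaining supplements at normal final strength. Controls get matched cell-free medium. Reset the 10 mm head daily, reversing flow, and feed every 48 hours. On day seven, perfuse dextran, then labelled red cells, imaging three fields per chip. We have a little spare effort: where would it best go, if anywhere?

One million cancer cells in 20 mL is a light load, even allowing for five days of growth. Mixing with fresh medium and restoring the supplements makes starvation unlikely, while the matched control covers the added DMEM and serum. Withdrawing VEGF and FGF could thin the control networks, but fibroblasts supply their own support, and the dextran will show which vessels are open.

But will enough of the treated vessels be open to give velocities at all? A 1:1 mixture looks unremarkable, and I could not infer a problem from anything you have written. It is only by experiment that this strength has been found to be a risk. It can distort vessels so severely that perfusion becomes unreliable by the end of the week. Roughly one part conditioned medium to two parts fresh can give bulbous, tortuous vessels that still conduct. Those proportions are empirical and rest on limited, qualitative evidence, so the boundary for your supernatant needs checking on chips.

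Spend the spare effort on that check before we commit the 24. We would feed about three chips each with 25%, 33% and 50% conditioned medium from 48 hours, keeping your final supplement concentrations and matched cell-free controls. On day seven, we would compare vessel shape and see whether 70 kDa dextran passes through the vessels from one side to the other. The full run should then use a fraction that looks tumour-like and perfuses in every pilot chip.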